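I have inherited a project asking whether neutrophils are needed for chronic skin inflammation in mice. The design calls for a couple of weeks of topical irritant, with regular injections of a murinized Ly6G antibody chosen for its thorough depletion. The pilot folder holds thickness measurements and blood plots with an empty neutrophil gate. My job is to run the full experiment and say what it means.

An empty gate tells me little, especially if it relies on Ly6G, which the injected antibody covers. I'll use CD11b, Ly6C, Siglec-F and CD115 on live leukocytes instead. More importantly, I need to ask what increased. This reagent can produce monocytosis in blood and skin, and those cells might take over the neutrophils' work or alter swelling themselves. Neither is established, but either would mislead me.

I'll bleed at baseline, a day after each injection and just before the next, then digest skin at the end. I need absolute neutrophil and monocyte numbers relative to inflamed isotype controls, with intervals narrow enough to reveal a meaningful rise.

If monocytes hold steady, one regimen will do. If they climb, I'll repeat with rat 1A8 and its own control before concluding anything. I must show that it leaves monocytes alone and, despite being weaker, removes most skin neutrophils.

Matching outcomes would give me an answer. An effect with rat antibody alone would suggest monocyte compensation. With murinized antibody alone, I couldn't distinguish deeper depletion from monocytosis.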